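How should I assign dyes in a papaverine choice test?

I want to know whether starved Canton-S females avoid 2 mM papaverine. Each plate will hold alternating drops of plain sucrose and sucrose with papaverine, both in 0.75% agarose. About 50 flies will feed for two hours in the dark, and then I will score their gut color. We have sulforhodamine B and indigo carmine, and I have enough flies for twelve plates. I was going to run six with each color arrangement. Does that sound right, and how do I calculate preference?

Best answer: Put the papaverine in red on all twelve plates.

Papaverine food has been observed to make indigo carmine less visible over time. On your six plates with blue papaverine, a fly that ate only that food could look unfed, and a fly that ate both foods could look purely red. Both mistakes hide papaverine feeding, so avoidance looks too strong. The first also lowers the fraction that appears to have fed. Swapping dyes works only if both stay visible, and averaging in your six sound plates would only halve the error.

Here is the procedure.

1. Add sulforhodamine B at 0.5 mg/mL to the papaverine food and indigo carmine at 0.25 mg/mL to the plain sucrose. Alternate the positions of the drops, keeping this assignment for every group.
2. Run additional plates offering red sucrose against blue sucrose. A fixed assignment does not cancel dye preference, so you need to measure it and report it beside your result.
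3. Feed each dyed food alone to some flies and dissect their guts to confirm that you can detect it.
4. Score the test flies as red, blue, purple or uncolored. For each plate, calculate the preference index as (red − blue)/(red + blue + purple). Negative values mean avoidance.
5. Report participation separately as colored flies divided by all flies, and require at least 50% per plate.

The evidence for the fading is qualitative, and its speed and dose dependence are unknown, so there is no correction factor. To check your own conditions, prepare each dye in food with and without 2 mM papaverine. Compare the colors when fresh and after your full storage time plus two hours. Read the dissections alongside this comparison, since a faint gut can also mean that the fly ate little.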